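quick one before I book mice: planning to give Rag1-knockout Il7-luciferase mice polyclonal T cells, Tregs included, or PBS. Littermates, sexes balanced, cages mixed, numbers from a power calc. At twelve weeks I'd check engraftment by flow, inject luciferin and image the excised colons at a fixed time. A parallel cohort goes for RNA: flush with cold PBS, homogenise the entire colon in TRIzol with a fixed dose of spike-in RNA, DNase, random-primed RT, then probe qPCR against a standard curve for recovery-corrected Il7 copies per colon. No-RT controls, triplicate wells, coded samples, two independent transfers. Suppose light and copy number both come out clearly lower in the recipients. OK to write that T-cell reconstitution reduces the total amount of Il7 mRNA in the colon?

The proposed sentence concerns the total amount of a transcript in an organ, so the test is whether anything could lower the measurement while leaving that total unchanged. Dilution is the obvious candidate. Transferred T cells add RNA and can alter epithelial mass, which would shift Il7 relative to a housekeeping gene or per microgram of RNA. Here the entire colon is homogenised and the result is expressed per colon, so neither a changing denominator nor regional sampling explains a fall.

Recovery could differ if recipient colons were larger or richer in nucleases. A fixed spike added at homogenisation tracks subsequent extraction losses and reverse-transcription efficiency, while the standard curve converts signal into copies. The spike cannot report incomplete tissue disruption, but thorough homogenisation of a mouse colon in TRIzol is routine. DNase and no-RT controls cover genomic DNA, including the reporter construct.

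Light output is less direct, since it depends on luciferin delivery, oxygen, ATP and absorption by tissue. Alone, it would be weak evidence about mRNA. However, the qPCR measures the transcript in a separate cohort and shares none of those optical or metabolic weaknesses, so imaging need only provide support.

Colitis is another possibility in Rag1-knockout recipients, but including Tregs makes severe disease much less likely. Even if mild inflammation or a change in the number of Il7-producing cells contributed, it would be a route by which reconstitution lowered the total. The sentence makes no claim about expression per cell, direct T-cell signalling or IL-7 protein. Littermates and mixed cages limit pre-existing microbiota differences, and flow cytometry confirms engraftment.

No identified risk undermines the claim, so the work can go ahead as planned. If both measures are clearly lower across the two transfers, it can be written with high confidence that T-cell reconstitution reduces total colonic Il7 mRNA in these mice at twelve weeks.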